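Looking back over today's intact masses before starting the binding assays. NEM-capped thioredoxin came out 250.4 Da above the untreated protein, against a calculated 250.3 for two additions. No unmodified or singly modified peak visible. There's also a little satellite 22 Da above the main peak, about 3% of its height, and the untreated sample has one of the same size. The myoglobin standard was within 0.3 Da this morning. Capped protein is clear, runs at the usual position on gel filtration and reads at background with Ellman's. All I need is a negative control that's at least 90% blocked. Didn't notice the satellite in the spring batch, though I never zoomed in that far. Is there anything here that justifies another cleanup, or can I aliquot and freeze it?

You can aliquot and freeze it, since nothing here justifies another cleanup.

The satellite at +22 Da is the usual sodium adduct from electrospray. It's the same size in the untreated sample, so it has nothing to do with capping, and at 3% you could easily have missed it in the spring.

The shift matches two NEM additions to within 0.1 Da, with the standard reading properly. With no unmodified or singly modified peak and Ellman's at background, you're comfortably past 90% blocked. The clear solution and normal gel filtration give no reason to suspect aggregation either.

Record the concentration, snap-freeze single-use aliquots and store them at −80 °C, along with some untreated protein in the same buffer so that both go into the binding assays with the same handling.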